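Tests that pass through the same fragile step can agree without being right. I have met this twice in my reading.

Several antibodies can pick out one strong but incorrect band on a blot, probably because they bind overlapping parts of the protein and cross-react alike. An antibody against an unrelated part is more informative than another supplier's version.

Protein export can be timed by freeing a tethered fluorescent cargo with biotin. After long starvation it can look slow while other assays look normal, possibly because release is delayed. Further cargoes on that tether would inherit any such delay.

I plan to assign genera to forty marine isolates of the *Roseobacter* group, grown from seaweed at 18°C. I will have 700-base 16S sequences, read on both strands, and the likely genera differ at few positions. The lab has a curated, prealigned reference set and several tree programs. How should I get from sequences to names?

Every program I own could be fed the same reference alignment, and would then inherit its errors. The programs are my cargoes and the alignment is my tether. A few shifted bases could give me a confidently wrong genus.

I don't know that this marine set is faulty. But curated labels can mislead: the freshwater tribe Lhab-A2 appears to unite *Limnohabitans* with relatives of *Polaromonas*, which separate on realignment.

I will gather references spanning each candidate group, plus near-full-length cultured members of every neighbouring genus, since an absent genus cannot expose a misplaced reference. I will remove the gaps, align these with my isolates in MAFFT, and build likelihood and Bayesian trees. Then I will repeat with the original alignment and with everything cut to my region. Only placements supported at both lengths after realignment will get a genus name.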